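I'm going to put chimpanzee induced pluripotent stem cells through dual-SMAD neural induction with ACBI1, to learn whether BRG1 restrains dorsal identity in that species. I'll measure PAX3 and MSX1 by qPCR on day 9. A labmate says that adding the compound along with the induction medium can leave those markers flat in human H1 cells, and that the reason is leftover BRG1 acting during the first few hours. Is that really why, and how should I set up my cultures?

Leftover BRG1 is one possibility, but the cause has not been settled. What is known is that in H1 monolayers, ACBI1 raises these markers when begun 24 hours before induction and fails to when begun at induction, although it degrades BRG1 rapidly. Your design follows from how the measurement arises.

1. A day 9 transcript level reflects the culture's whole history, including its state when the cue arrived and its early response.
2. A blot reports only how much protein remains at sampling. Rapid loss therefore cannot show that treatment began early enough to alter fate.
3. Starting a day earlier could matter in several ways. It might remove BRG1 that would otherwise act briefly, allow slower chromatin changes to catch up, or prime the cells. Each could give the same day 9 result, so that result cannot choose among them.
4. You can still find the right schedule by varying the start directly, which is worth doing because the timing is not established in chimpanzee cells. Run vehicle, ACBI1 from day −1 in maintenance medium, and ACBI1 from day 0. Try 0.5 µM, renew it daily until day 9, and save RNA and lysate on day 0.
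5. For each marker, calculate ΔCt = Ct(marker) − Ct(reference gene). Then calculate each treated arm's response as R = ΔCt(vehicle) − ΔCt(treated). With efficient primers, R is the log2 fold change.
6. Both treated arms receive the same dosing from day 0, so R(day −1) − R(day 0) measures what the extra day contributes.

If neither arm responds, confirm BRG1 loss by blot before interpreting the negative. If both respond equally, use the day 0 start for this readout. If the earlier arm responds more, adopt its schedule and test the saved RNA for priming with ZIC1, SOX21 and FEZF1, even if OCT4 and NANOG look normal.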